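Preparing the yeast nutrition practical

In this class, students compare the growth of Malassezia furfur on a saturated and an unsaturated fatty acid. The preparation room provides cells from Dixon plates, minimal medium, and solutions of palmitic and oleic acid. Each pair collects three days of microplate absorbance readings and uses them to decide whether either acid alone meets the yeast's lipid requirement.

The usual Saccharomyces recipe disperses fatty acids in Brij-58, but starved M. furfur then grows on neither acid, even at 1 mM.

1. Supply each acid at 1 mM in 1% Tergitol NP-40 (not Nonidet P-40), because this carrier permits efficient growth.
2. Inoculate with cells starved of lipid and detergent for three days at 33°C, because residual lipid can mimic weak growth on the supplement.
3. Include Tergitol-only wells, whose lack of growth shows that the acid is the lipid source.
4. Rehearse with both carriers, with and without palmitic acid, because evidence across strains is lacking.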